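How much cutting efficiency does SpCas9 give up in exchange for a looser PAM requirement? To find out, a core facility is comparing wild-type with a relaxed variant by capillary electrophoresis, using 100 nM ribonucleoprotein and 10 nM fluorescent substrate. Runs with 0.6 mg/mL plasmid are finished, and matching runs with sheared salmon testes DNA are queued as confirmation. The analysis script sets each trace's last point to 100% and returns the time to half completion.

Work out what the script would measure. Peak areas give Y = product/(product + substrate). Suppose a share A of the substrate reacts with a constant probability k per unit time. The portion of that share still waiting is A·exp(−kt), so

Y(t) = A(1 − exp(−kt)).

Dividing by the last point, at time T, gives

Y(t)/Y(T) = (1 − exp(−kt))/(1 − exp(−kT)).

A has disappeared. Once a plateau is reached, the half-time is ln(2)/k whether nearly all the substrate was cut or hardly any. If nothing was cut, the script divides noise by noise.

Both failures are likely in the queued runs. Replacing plasmid with this much sheared genomic DNA can shrink the wild-type amplitude to roughly a fifth while changing its fast rate only modestly. The script would call that agreement. The relaxed variant will probably have no product peak at all.

Nor can a correction be calculated from mass. Genomic fragments differ in sequence diversity and in their abundant, irregular ends, and it is not established which makes them so inhibitory. A and k must be measured as functions of dose for each material.

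1. Establish how much enzyme is functional from the final yield of a one-to-one reaction with substrate. This sets the excess available to absorb losses.
2. Prepare independent plasmid and salmon series at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, with substrate already present when ribonucleoprotein arrives.
3. Take points within seconds to define k, and continue to about two hours to define A.
4. Remove the rescaling and fit both parameters. Add A_slow(1 − exp(−k_slow·t)) if the data define another phase.
5. Assign a detection limit to any trace without product, and move to less competitor before extending the run.
6. State both amplitude and rate relative to competitor-free controls, for each DNA, at a dose where both enzymes work.
7. Test a different guide, and use inactive Cas9 in a gel shift to see whether competitor reduces substrate binding, as sequestration predicts.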